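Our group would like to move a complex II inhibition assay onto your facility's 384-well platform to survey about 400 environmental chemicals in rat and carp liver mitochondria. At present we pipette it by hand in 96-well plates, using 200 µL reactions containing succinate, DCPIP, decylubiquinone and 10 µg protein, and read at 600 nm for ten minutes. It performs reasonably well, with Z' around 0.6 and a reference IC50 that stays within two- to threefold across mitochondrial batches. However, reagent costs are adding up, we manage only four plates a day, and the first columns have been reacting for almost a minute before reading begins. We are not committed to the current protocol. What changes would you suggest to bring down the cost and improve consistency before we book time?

I'd keep your chemistry for the screen, scale to 40 µL with about 2 µg protein, and start reactions with a 384-channel head or fast dispenser. That cuts reagent use per well by 80% and largely removes the stagger, while retaining roughly two thirds of your path length.

Predispense compounds, keeping DMSO at 0.5% or less. Add 30 µL of mitochondria with succinate and antimycin A, and incubate for ten minutes to activate the enzyme. Start with 10 µL of DCPIP and decylubiquinone, then fit slopes over five minutes at one temperature for both species, such as 25 °C. If the early rate bends, reduce the protein.

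For consistency, prepare one pooled batch per species in single use aliquots, and match their uninhibited activity, which can affect IC50. Give each plate 16 vehicle wells, 16 fully inhibited wells and a reference curve.

Screening at two concentrations, say 3 and 30 µM, in duplicate takes about five plates per species. Follow with full curves on hits, including wells without mitochondria to catch direct dye reduction. If you need potency for every chemical, go straight to seven concentrations in singlicate, about nine plates per species.

Decylubiquinone competes with quinone site inhibitors and makes them look weaker, so keep borderline hits and measure potency by succinate:cytochrome c reduction at 550 nm, with cyanide but no added quinone or antimycin. Check for complex III inhibition by substituting glycerol-3-phosphate for succinate, if your liver preps give a usable rate.

Book a half day pilot first, aiming for Z' above 0.5 and a reference IC50 within your usual range. Bring extra reagent for dispenser dead volume, and check for drift across the plate, since mitochondria settle and decylubiquinone sticks to tubing.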